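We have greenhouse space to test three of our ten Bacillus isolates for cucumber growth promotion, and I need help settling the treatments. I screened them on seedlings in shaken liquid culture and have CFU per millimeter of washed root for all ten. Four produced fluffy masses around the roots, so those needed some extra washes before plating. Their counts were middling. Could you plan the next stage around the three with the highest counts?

Recheck the shortlist before committing the pots. Those fluffy masses were probably root biofilm, which shears off easily, so the extra washes may have pushed your best colonizers down the table. Repeat the screen with equal handling and add a test of movement between roots.

1. For each isolate, colonize two sets of at least six similar seedlings for 48 hours, plus spares for photography.
2. Dip every root slowly in fresh medium twice. Stop there even if clumps remain.
3. Photograph the spares in their wells and again after dipping to see which isolates lose material.
4. Harvest the first set for direct counts.
5. Put each intact seedling from the second set into fresh medium next to a sterile seedling, noting which is which. Add no other bacteria. Shake at about 90 rpm for 48 hours, then dip and harvest the new root.
6. Measure each harvested root and vortex it with glass sand in 1 mL of saline for five minutes. Check microscopically for surviving clumps or cell chains, since both depress counts.
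7. Plate dilutions. Calculate CFU/mm as colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm), with both volumes in mL.
8. Rank mean log CFU/mm separately for the first set and the newly colonized roots.

If the rankings agree, take the top three. If they differ and the photographs show large losses, regard the direct counts as minimums and favor the isolates that best colonized new roots. There is no correction factor to rescue your existing numbers.

The transfer result blends donor load, dispersal, attachment and growth, and it also suffers rinsing losses. Support for it comes from hydroponic derivatives of a single Bacillus strain, so your own photographs matter. Neither assay is known to predict soil persistence or growth promotion. Test those in replicated, randomized pots with uninoculated controls.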